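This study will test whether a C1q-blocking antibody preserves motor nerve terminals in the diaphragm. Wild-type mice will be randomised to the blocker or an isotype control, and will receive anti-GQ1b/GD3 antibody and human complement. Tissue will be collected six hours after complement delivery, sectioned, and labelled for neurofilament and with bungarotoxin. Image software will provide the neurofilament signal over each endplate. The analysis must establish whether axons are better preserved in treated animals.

The primary outcome will be neurofilament signal over endplates. Such measurements can miss protection when terminals fragment but remain stained, as often happens after anti-GM1 in mice expressing complex gangliosides only in neurons. That situation calls for scoring shape. This study uses anti-GQ1b/GD3 in wild-type mice, where neurofilament often disappears by six hours and signal measurement detects protection. We will therefore stain the groups together, image without saturation, and select endplates by bungarotoxin alone. Signal will be measured on coded images, averaged within each mouse, and compared between groups with animals as replicates.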